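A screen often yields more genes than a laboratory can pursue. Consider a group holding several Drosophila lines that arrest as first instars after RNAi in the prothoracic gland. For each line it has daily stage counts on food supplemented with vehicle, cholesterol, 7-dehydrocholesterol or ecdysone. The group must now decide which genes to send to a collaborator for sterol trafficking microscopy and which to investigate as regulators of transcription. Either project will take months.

A partly disabled steroid pathway still responds to added substrate. Consequently, cholesterol or 7-dehydrocholesterol can take most larvae into a small second instar even when the underlying fault is reduced expression of many enzymes. Sorting genes by whether cholesterol outperforms vehicle at L2 would send transcriptional regulators to the microscopist.

The allocation should rest on the furthest stage attained. Use the L1, L2 and L3 percentages from day 5 at 25°C, together with body size and matched controls. Lines that arrest later require a later endpoint. Verify that ecdysone brings larvae efficiently to L3, and resolve any failure before classifying that line. Then express each precursor's L3 fraction as

relative rescue = (precursor − vehicle)/(ecdysone − vehicle).

Values approaching one denote full rescue. No threshold has been validated, so replicate variation determines which differences deserve attention.

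Next, fill the gaps in the data. Add 20-hydroxyecdysone and, if available, 5β-ketodiol and 5β-ketotriol. Follow cholesterol cultures to the end of development beside an npc1a knockdown, a known supply defect, using 40 µg per ml of food initially.

A line restored to essentially normal development by cholesterol belongs in the trafficking project. One showing a sudden transition from poor to full rescue calls for work on that interval, which contains its last limiting reaction. One that improves by degrees along the pathway is a candidate for a shared regulator. If only ecdysone works fully and late intermediates are missing, the last two possibilities remain unresolved.

These patterns derive from few knockdowns, and compounds differ in dose, uptake and stability. Before committing months, delay RNAi until L2 with temperature-sensitive Gal80, dissect L3 ring glands, and quantify nvd, spok, sro, phm, dib and sad. Whole larvae would confound expression with gland size. Elevated npc1a or a cholesterol-induced rise in titer should not redirect a gene to microscopy, since enzyme deficiency can produce both.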